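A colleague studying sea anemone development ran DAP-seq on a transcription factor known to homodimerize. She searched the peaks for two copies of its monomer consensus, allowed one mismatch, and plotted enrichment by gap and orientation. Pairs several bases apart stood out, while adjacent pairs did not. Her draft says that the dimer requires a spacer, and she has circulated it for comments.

The spacer claim is premature. When subunits abut, one may recognize quite different bases, so her search could miss even the most abundant dimeric site. This is known from a few plant proteins and needs checking here. She should learn whole-site matrices, with neither half fixed, from long-insert SELEX on full-length protein, then compare hits in real and shuffled peaks. For any unusual half, she should change its informative bases in the matrix and look for a sharp loss of matches, showing that it contributes. Meanwhile, the draft should call adjacent arrangements unresolved.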